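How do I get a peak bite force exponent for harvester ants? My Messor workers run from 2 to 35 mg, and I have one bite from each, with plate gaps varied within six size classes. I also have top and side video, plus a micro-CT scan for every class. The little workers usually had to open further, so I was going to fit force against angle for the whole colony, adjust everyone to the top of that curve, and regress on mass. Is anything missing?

Yes, you need to find out whether all six classes peak at the same angle. If the optimum narrows as workers get bigger, your little ants may be biting near their best while the big ones fall short. A colony-wide curve could then flatten a slope that ought to get steeper.

First clean up the geometry. Get the joint axis, contact point and opening θ from your videos. Divide force by the cosine of the angle between bite and sensor axis, and multiply by contact out-lever/tip out-lever, measuring both perpendicular to the joint axis. Allow for sensor leverage if it varies. This can matter as much as the angle correction.

Next, rotate each scanned mandible digitally to get fibre length L, pennation φ and effective in-lever Li across openings. With muscle volume V, out-lever Lo and optimal fibre length Lopt, use

F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo.

Use the closest relative's stress and shape values you can find. For leaf-cutters, σ is 1.16 MPa and β is 5.34.

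Now comes the part your plan lacks. Fit the angle where L = Lopt by nonlinear least squares **within each class**, ideally with at least eight ants within about 25% of the scanned worker's mass. Regress those six angles on mass, and use a common one only if the results warrant it.

Finally, divide each size's curve by its maximum to get f, divide each standardised bite by its f, and rerun the log-log fit. Your exponent moves by minus the slope of log f against log mass. The change can go either way and may be smaller than your confidence interval.

Look for tighter scatter, no leftover angle trend, and an optimum trend that holds without your thinnest classes. Those checks aren't independent validation. The shift has been inferred in just one species, assuming full effort, negligible passive force and the same σ and β at all sizes, so run a few small and large workers through all the gaps to check its direction.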